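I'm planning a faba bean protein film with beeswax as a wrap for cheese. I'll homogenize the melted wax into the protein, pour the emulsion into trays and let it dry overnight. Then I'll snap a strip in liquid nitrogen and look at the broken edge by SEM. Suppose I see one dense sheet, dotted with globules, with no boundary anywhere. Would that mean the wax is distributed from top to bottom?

It would only mean that no separate layers were resolved. Pea protein films with candelilla wax look like that too, yet their stained sections show three layers by differential interference contrast (DIC). For my materials, that's a risk to check.

I'll add Sudan Red III to the wax before emulsifying, cast a wax-free control, mark the air sides and compare sections by DIC at 200×. In an evenly thick section, a redder edge in bright field means probable enrichment. I'll write "dispersed" only if the color is even and neither face looks coated beside the control by SEM.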